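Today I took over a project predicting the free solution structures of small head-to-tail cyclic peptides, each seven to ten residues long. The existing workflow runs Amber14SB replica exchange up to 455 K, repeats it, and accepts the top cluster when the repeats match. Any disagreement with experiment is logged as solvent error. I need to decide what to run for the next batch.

Matching repeats could simply be caught behind the same coupled ψ flip, so I cannot yet accept the solvent explanation. I will inspect torsion histories for return crossings, then vary three things individually: the maximum temperature, the sampler and the ψ parameters. A cluster that dwindles at 300 K under a hotter ladder was probably trapped.

For predictions, I will give equal weight to Amber96 and Amber14SB under both replica exchange and simulated tempering, and pick the largest joint cluster. Artifacts usually scatter across protocols, while the real fold keeps reappearing.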